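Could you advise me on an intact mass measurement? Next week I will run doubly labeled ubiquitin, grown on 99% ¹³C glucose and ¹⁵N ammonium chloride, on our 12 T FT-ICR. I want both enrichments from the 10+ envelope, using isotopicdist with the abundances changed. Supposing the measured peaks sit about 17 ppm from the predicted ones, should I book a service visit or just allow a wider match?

Test the prediction before doing either. For almost fully labeled proteins, edited isotopicdist can be over 15 ppm wrong, whereas your instrument, well calibrated, stays within 1 ppm.

Add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to the unlabeled monoisotopic mass, and compare your lightest simulated peak at 100%. Compare with js-emass at 99% too. Should either gap reach about 1 ppm, change to js-emass and rerun the 100% comparison. Then fit both enrichments within 1 ppm, since wider matches confuse carbon with nitrogen. Investigate the instrument only if verified masses still disagree.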